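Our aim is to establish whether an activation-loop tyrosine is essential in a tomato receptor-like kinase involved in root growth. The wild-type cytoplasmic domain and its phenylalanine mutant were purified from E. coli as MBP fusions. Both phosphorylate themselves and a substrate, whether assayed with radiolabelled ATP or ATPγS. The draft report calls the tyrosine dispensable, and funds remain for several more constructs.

The remaining funds will go to a second tag before any new substitutions. MBP may prop up a marginal mutant that would be almost inactive with GST, although wild type works with either. Our two readouts used the same fusions and cannot exclude this.

1. We will purify wild type, mutant and a kinase-dead control with each tag in parallel, then remove the tag from part of every preparation.
2. Both phosphorylation reactions will be measured at equal kinase molarity, within the linear range.
3. Relative activity in each format will be (mutant rate − dead rate) / (wild-type rate − dead rate). Differences between formats will be judged against variation between independent preparations.
4. We will call the substitution tolerated only if activity persists throughout. A split result will be labelled construct-dependent and prompt checks of aggregation, stability and loop phosphorylation.

How often tags alter such verdicts is unknown. Any claim about root growth will require native-promoter complementation of a null line, alongside a wild-type rescue with comparable protein levels.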